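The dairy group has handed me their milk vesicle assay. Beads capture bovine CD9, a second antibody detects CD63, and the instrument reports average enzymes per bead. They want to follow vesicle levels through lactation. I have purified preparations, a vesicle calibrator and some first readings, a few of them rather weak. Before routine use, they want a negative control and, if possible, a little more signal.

A two-marker assay counts anything carrying both proteins, whether it is a whole vesicle or a scrap of membrane. Breaking vesicles only removes signal once the pieces rarely hold both. So my first instinct, lysing with Tween-20, could backfire. With plasma vesicles it can push the reading up almost threefold, probably by multiplying detectable fragments. Long sonication is the better candidate for my control.

I'll split one preparation into matched aliquots with no added detergent and sonicate them, kept cool, for 0, 5, 10, 20 and 30 minutes. I'll load equal vesicle inputs alongside a blank and work out (treated − blank)/(untreated − blank) from average enzymes per bead. The earliest time on the plateau near the blank becomes our setting, and I expect that to be around 20 minutes. If single-protein assays are available, I'll confirm that CD9 and CD63 are each still detectable, since ruined epitopes would look like successful disruption.

Tween-20 may instead help with the weak samples. I'll titrate it from 0 to 15%, as going higher may not help. The untreated sample should sit below about one-fifth of the upper quantification limit to leave room for the gain. I'll run treated material at matched input and at a further three- to fourfold dilution. Detergent-matched blanks and recombinant protein curves will show whether the assay chemistry itself is affected. If we adopt the detergent, the calibrator must get identical treatment, or our concentrations will be inflated.

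Should the group later measure a single cargo protein, they will need a different negative control, because opening vesicles can expose more of it.

These expectations rest on thin evidence from plasma vesicles and another antibody pair, and the fragmentation is inferred. My two series will have to establish what happens in milk. I can't assume anything about Triton X-100 either.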